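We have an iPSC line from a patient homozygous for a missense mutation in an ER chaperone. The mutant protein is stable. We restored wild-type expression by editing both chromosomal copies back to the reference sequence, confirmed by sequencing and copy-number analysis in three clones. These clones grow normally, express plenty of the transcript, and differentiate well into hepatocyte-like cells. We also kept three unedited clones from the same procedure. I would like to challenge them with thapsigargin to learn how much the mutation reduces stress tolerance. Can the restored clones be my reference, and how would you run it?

Yes, use the corrected clones as your reference in a standard isogenic comparison.

A restored line deserves suspicion when a wild-type transgene has been added on top of two mutant alleles. Abundant transcript can then hide a small amount of normal protein competing with a larger mutant pool, and cells that grow well may still fail under stress. You repaired both native copies. No allele remains to make mutant protein, and expression is under the gene's own control, so there is no wild-type share to estimate and no need for an extra heterozygous reference.

1. Complete the routine karyotype and identity checks on all six clones, and use them at similar passage numbers.

2. Differentiate corrected and unedited clones side by side in at least three independent batches. Check that hepatocyte markers and cell density are comparable, since both maturity and density can affect drug sensitivity.

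3. Run a short dose and time pilot in both genotypes. Choose thapsigargin concentrations that span little to substantial cell death.

4. Treat every clone with that series and a matched vehicle, spreading the genotypes across plates and well positions.

5. Harvest one set of wells early, before cells detach, for CHOP induction and XBP1 splicing. Use parallel wells for cleaved caspase-3 and later viability measurements.

6. Express viability as a percentage of the same clone's vehicle value, and fit a dose-response curve for each clone in each batch.

7. Compare the log concentrations giving half-maximal viability between genotypes, accounting for clone and batch. Average replicate wells first, because they are not independent samples.

If the unedited clones consistently die at lower concentrations, report that shift, with its confidence interval, as the effect of the mutation in this patient's genetic background.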